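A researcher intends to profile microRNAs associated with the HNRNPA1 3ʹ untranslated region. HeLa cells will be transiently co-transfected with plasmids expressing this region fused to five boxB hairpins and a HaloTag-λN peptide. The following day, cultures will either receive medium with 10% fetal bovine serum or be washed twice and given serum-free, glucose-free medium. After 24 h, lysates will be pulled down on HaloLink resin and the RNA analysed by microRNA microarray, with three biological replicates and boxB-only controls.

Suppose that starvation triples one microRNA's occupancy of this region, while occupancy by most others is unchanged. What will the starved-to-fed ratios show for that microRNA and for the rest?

The signal starts with tagged RNA and HaloTag-λN, and starvation could reduce production of both. However, the cells have a day to express them beforehand, HaloTag protein is fairly stable, and HeLa cells can draw on glutamine, assuming the medium contains it. The RNA turns over faster and some cells will detach, so a severalfold lower yield is plausible. Losing the pulldown would require recovery to fall to background, which is unlikely. Less bait lowers all bound microRNAs together, leaving their proportions intact.

Next, the microRNA, held in Argonaute, must stay with the bait through lysis, clearing and washing. Some complexes will dissociate or be left in the pellet, possibly more in starved cells if they enter granules. To erase a threefold change, those losses would have to selectively remove about two-thirds of this microRNA's complexes in starved samples, and nothing here suggests that. HaloLink retains the protein covalently, while RNA extraction releases the microRNAs. Sequence biases in labelling and hybridisation then largely cancel in each ratio.

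Finally, nonspecific binding adds signal that compresses changes. Background equal to the specific fed signal would turn threefold into twofold, but the boxB-only controls let you estimate this for each condition.

Expect roughly threefold for that microRNA, probably somewhat less before background correction, and about one for the rest, after normalising to the unchanged majority. Raw ratios may all be lower: half the bait recovery would give 1.5 and 0.5. Measuring recovered bait by RT-qPCR would confirm that scaling.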